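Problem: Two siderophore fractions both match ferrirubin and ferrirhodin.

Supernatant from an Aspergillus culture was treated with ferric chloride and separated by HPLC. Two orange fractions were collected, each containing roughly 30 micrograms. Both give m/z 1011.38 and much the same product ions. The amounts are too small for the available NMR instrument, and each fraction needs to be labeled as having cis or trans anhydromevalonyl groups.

Remove the iron, then fragment the protonated ligand. Similar spectra are expected from the ferric complexes, whereas the free ligands follow distinct pathways.

Procedure: Test a portion of each fraction, since the conditions were developed for milligrams. Incubate it in water with excess 8-hydroxyquinoline (60 °C, 30 minutes), wash five times with chloroform, and desalt the aqueous phase on C18. In positive electrospray, isolate m/z 958.47, which is 52.91 Da lighter. Apply about 35% normalized collision energy in an ion trap, and repeat above and below that setting.

Interpretation: A crowded spectrum with intense m/z 828.399 indicates trans. This ion has lost internal hydroxyornithine (130.074 Da) but none of its acyl groups. A simple ladder at 846.42, 734.37 and 622.32, spaced by 112.052 Da, indicates cis.

Caution: Acyl plus water loss gives cis a minor peak at 828.410, so nominal 828 alone proves nothing. Weigh its intensity and, ideally, use a resolving power near 100,000. The rule has a narrow basis and is untested on mixed cis/trans molecules, so ambiguous fractions need standards.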